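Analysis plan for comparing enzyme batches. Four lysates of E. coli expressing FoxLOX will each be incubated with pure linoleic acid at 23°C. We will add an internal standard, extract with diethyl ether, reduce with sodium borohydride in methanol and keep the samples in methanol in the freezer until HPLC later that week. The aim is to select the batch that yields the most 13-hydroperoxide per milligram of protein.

Methanol is suitable for this assay. It becomes a concern when FoxLOX is given α-linolenic acid, because those extracts contain an equal pair of 9-methoxy-16-hydroxy trienes after handling in that solvent. Our substrate is linoleic acid, from which the enzyme gives mainly the hydroperoxide and no triene absorption. Reduction converts that product to an ordinary hydroxy fatty acid, for which methanol is a routine solvent. Whatever produces the methoxy pair, it gives us no reason to add a solvent comparison here.

All four lysates will receive the same substrate concentration and incubation time, and will be extracted and reduced in the same way. We will measure 13-hydroxyoctadecadienoic acid by its conjugated diene absorption at 234 nm, using a calibration curve made with an authentic standard. Amounts will be corrected for internal standard recovery and for a blank without enzyme, then divided by the mass of protein added.

We will reduce and store the samples in methanol as planned, and select the batch with the highest corrected yield.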